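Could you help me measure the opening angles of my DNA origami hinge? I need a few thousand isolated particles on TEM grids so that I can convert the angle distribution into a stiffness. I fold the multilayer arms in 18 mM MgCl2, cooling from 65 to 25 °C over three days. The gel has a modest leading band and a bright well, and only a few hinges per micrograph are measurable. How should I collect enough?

Fix the anneal before collecting more images. Your hinges may fold within hours, then spend days sticking together, which removes usable particles and can distort angles. Follow scattering at 350 nm in a temperature-controlled fluorometer, descending from 67 °C by one degree every half hour. Keep only temperatures giving large rises, holding each long enough to plateau. Precede these with 15 minutes at 67 °C, and afterward chill promptly to 4 °C. The benefit varies by design, so confirm it on a gel and inspect extracted monomers before measuring angles.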